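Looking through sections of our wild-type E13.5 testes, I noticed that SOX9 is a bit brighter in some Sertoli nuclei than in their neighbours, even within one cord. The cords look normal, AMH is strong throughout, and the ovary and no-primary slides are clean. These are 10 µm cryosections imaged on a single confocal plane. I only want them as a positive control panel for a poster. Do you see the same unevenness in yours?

Some variation in SOX9 brightness between neighbouring Sertoli nuclei is normal at E13.5, and nothing you describe suggests a problem. With normal cords, strong AMH and clean negative controls, you have a good positive control.

Much of the unevenness is probably optical. A single confocal plane passes through the middle of some nuclei and only grazes others, and antibody penetration can vary through a 10 µm section. There are also real differences between cells, and dividing Sertoli cells can look dimmer or more diffuse once the nuclear envelope breaks down.

Your existing images should be fine for the poster. When you assemble the panel:

- Choose a field with a few well-formed cords, and show SOX9 alone in greyscale beside the merge with AMH and any nuclear counterstain.
- Keep the brightest nuclei below saturation, and apply only linear adjustments to the whole image.
- Show the ovary or no-primary control with identical acquisition and display settings.
- Add a scale bar and state that it is a single optical section.

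If you would like a more even picture, take a z-stack at roughly 1 µm steps and use a maximum projection, treating the control the same way. That is purely cosmetic, and there is no need to restain.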